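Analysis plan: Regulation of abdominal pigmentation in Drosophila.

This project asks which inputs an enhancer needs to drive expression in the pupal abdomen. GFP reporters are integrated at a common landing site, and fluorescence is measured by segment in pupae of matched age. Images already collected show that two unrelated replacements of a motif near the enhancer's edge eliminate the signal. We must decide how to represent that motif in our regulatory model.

Compare the replacements with a truncation removing the motif's region before assigning required activation. Both replacements might disable the enhancer through local damage, even if the region is dispensable. Reduced fluorescence after truncation will support activation, with neighboring sites possibly contributing.

Retained fluorescence will prompt 50–80 bp inversions with and without a replacement. If both express, we will provisionally favor disruption, since this test has little precedent.

Before omitting the activator, especially without rescue, we will mutate flanking sites alone and with the replacement. Elevated or restored fluorescence will suggest that truncation removed an activator–repressor pair.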